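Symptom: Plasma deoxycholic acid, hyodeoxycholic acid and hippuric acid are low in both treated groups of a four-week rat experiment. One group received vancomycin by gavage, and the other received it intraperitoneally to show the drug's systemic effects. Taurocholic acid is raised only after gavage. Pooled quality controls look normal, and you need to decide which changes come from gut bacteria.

Most people first look for a dosing mix-up and, finding none, call the shared changes systemic. However, correct dosing can produce exactly this pattern. Mainly renal clearance does not rule out enough vancomycin entering the intestine to affect bacteria.

Do not be reassured by normal taurocholic acid. A rise in taurine-conjugated primary bile acids points fairly selectively to gut exposure, but intraperitoneal vancomycin can lower secondary bile acids without it.

To resolve the problem, compare each group with the vehicle for its route, using log10 values in a model with treatment and day fixed and animal random. Cluster the contrast t-values of the responsive metabolites. If injection resembles gavage and several secondary bile acids stay low across bleeds, stop using that group as a systemic baseline.

Give hippuric acid less weight, since it tends to fall by either route and also depends on host glycine conjugation. Check kidney injury markers before interpreting it.

Delivery through bile is unproven, so assay vancomycin and profile the bacteria in feces from both groups.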